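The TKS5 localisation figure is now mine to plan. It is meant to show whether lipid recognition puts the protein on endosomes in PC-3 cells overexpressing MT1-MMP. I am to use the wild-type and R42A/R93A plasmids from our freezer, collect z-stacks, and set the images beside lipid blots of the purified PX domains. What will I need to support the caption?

Those two plasmids can't settle it, since the double mutant loses MT1-MMP association along with lipid binding. I need the substitutions apart. R42A wipes out the blot signal yet keeps the partner and most endosomal localisation. R93A leaves most of the blot signal, but partner and localisation both go.

So I'll make both singles and put all four versions through lipid blots, MT1-MMP co-immunoprecipitation and endosomal intensity measurements at matched expression. Until then, my caption will say that recruitment requires an intact PX domain, with the lipid's role unresolved.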